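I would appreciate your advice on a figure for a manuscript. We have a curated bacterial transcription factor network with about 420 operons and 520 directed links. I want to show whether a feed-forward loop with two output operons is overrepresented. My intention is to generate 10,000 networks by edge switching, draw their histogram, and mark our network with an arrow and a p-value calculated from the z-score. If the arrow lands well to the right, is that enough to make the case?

One histogram is not enough. In a directed transcription factor network, a second run of 10,000 can draw a visibly different histogram for the same subgraph and move the extrapolated p-value by many orders of magnitude. That is known in E. coli with the schedule used by NetMODE and Kavosh. Build your figure so that it shows how your own pattern and program behave.

Begin by looking up which quantity the program tests. It may be the count of your loop, or its concentration, the count divided by the number of connected four-node subgraphs. A rewired network can have more loops yet a lower concentration, so the choice can change the p-value considerably. Have the program store all subgraph counts for each random network.

Next, run the randomization four times on the same file, with 10,000 networks per run and four different seeds. Preserve the incoming, outgoing and bidirectional degrees of every operon.

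For each run, find the number b of networks that equal or exceed your observed count, and take b/10,000 as the empirical p-value. Repeat for concentration. When b is zero, say that none of the 10,000 reached your value. Leave out the tiny probability from the z-score, because it relies on normal tails that even a bell-shaped histogram does not guarantee.

Then compare histograms, means, standard deviations and verdicts across the runs. Disagreement probably reflects correlation between successive networks, so the first thing to try is more switching between samples and a fresh comparison. Disagreement that survives this should be reported as unresolved significance.

Decide on biological grounds whether number or share matters to your argument. Don't cite the ordinary feed-forward loop as independent support, since its count can be strongly correlated with your pattern's.

Make the figure with two panels, labeled count and concentration. In each, overlay the four histograms, add your arrow, and print the range of the four p-values.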